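Dear colleague,

Probe trials in reaching experiments are supposed to isolate unconscious learning. People adapting to a rotated cursor are told to drop their deliberate aim for one reach. Some aiming probably lingers, and since they aim more when relearning, unconscious learning seems to improve when it hasn't.

Cloners similarly trust that genes without inducer do nothing. But a plasmid for importing benzoate and joining it to coenzyme A can defeat cloning in E. coli, probably because slight expression and trace substrate exhaust that scarce cofactor. In both cases, something counted as absent persists where a little matters. That brings me to your plan.

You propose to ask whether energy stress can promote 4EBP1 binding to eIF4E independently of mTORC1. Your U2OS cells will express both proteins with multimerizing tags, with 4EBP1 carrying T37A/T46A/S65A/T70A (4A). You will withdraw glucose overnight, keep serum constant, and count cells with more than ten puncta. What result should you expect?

Your inference needs the mutations to exclude mTORC1 entirely, as the instruction was supposed to exclude aiming. And a clustering reporter, like a small cofactor pool, may register a slight remnant strongly. The likeness is one of reasoning, with no shared mechanism. Glucose withdrawal lowers mTORC1 activity, so you may well see more puncta and announce an independent pathway when you have only measured the familiar one.

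The 4A reporter can still gain puncta upon mTORC1 inhibition, probably because further sites are regulated. Other groups' experience is mixed, so measure this yourself, with vehicle against 50 nM Torin1 for about 12 hours at matched expression.

Also make 4EBP1 with every serine and threonine changed to alanine, and require equally high puncta under both treatments before calling it uncoupled. Pair it with a version that keeps just the four major sites, which should respond like wild type. Then run your glucose experiment with these included, and blot endogenous phospho-S6K and phospho-4EBP1 before attributing anything to another pathway.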